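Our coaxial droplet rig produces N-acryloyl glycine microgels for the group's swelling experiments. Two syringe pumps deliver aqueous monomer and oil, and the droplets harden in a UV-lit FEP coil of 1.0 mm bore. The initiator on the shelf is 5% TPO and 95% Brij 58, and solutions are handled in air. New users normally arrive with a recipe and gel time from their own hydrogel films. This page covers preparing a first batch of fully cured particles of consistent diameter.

1. Set aside your film recipe's initiator loading. Each milligram of TPO brings 19 mg of surfactant, which weakens the interfacial tension that keeps the nozzle dripping. A loading of just 0.1 wt% powder can make excellent films and badly scattered particle sizes.

2. Make the feed 25 wt% in monomer, near pH 3, with no calcium. Concentrated films gel in seconds, while dilute ones can take minutes. Raising the pH delays gelation, and calcium promotes satellites.

3. Use the least powder that reliably gels. Find it by photorheology in descending tenfold steps, or begin at 0.001 wt%, counting the whole powder. That is too little to weigh directly, so disperse 10 mg in 10 g of water and include 20 mg of this stock in a 2 g feed.

4. Do not add extra as a precaution against air. Comparing dissolved oxygen with initiator suggests this loading must fail, yet concentrated droplets can cure with a long exposure.

5. Provide about 20 minutes under UV, and at least ten times the film gel time, because the low loading relies on it. Multiply total flow by exposure to obtain the illuminated volume. At 3.6 mL/h this is 1.2 mL, or a little over 1.5 m of our tubing.

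6. Begin with 60 µL/h aqueous and 3000 µL/h oil, then adjust for steady dripping. Excessive flow broadens sizes even with little powder.

7. Image about 100 particles in oil and take an FTIR spectrum, since uniformity does not prove conversion. Aim for a diameter coefficient of variation below 10%.

8. Match any correction to the fault. Turbidity or debris suggests undercuring, so extend exposure first. Small, variable particles suggest jetting, so lower powder or flow. Fused particles point to coalescence before setting.

9. Repeat these checks after any increase in powder. Dim lamps, dilute feeds, forced short exposures or heavy oxygen ingress may justify one, but the loading at which uniformity fails is unknown, and the surfactant mechanism remains an inference.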